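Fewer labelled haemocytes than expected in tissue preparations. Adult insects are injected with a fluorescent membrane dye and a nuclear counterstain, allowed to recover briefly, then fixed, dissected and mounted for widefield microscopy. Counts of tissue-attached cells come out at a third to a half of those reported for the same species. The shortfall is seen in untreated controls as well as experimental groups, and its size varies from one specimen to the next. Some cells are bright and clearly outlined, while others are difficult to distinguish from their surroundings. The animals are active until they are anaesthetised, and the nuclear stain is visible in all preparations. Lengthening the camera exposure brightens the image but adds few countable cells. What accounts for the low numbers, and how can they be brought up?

The likeliest cause is weak, uneven labelling. Dyes such as CM-DiI aggregate quickly in saline, so successive animals receive less usable dye while the soluble nuclear stain still works. Longer exposure brightens cells and background together.

Dilute the DMSO stock immediately before use and replace the mixture every few animals. For mosquitoes, start with 75 µM CM-DiI and about 0.2 to 0.4 µl, check for leakage, and allow 20 minutes at rearing temperature. Counts that fall with injection order implicate ageing dye. Comparing fresh and hour-old mixtures, then perfusing a few animals to score the fraction of haemocytes labelled, tests this directly.

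If perfused cells label well, suspect masking by fat body, cuticle or stained muscle. Remove loose overlying tissue and take z-stacks, or examine the same field by confocal. Extra cells appearing there indicate an imaging problem. In mosquitoes, disrupted flight muscle takes up CM-DiI, so if the shortfall is in the thorax or first abdominal segment, leave the muscle alone and count through the dorsal cuticle before dissecting.

Cells may also be lost during preparation, particularly if counts drop after rinsing. Inject fixative before opening the animal, wait five to ten minutes, rinse gently and use an aqueous mountant. Avoid detergents and solvents, which can extract membrane dye.

If numbers remain low, check with a haemocyte antibody or fluorescent phagocytic particles, remembering that particles can redistribute cells. Confirm too that the published counts cover the same age, feeding state and body regions.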